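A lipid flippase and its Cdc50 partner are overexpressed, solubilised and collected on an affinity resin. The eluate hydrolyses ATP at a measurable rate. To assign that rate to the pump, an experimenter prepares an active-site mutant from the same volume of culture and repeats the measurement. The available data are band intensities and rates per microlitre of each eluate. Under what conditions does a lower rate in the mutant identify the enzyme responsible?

Write the rate per eluate volume as v = kY + cY + B. Here Y is the concentration of complex, k its specific activity, cY the contribution of contaminants travelling with it, and B the background recovered independently of it.

Let r be mutant yield per litre divided by wild-type yield per litre. An identically prepared dead mutant gives rcY + B, so the drop in rate is kY + (1 − r)cY. With c unknown, this isolates the pump only when r is near one.

The choice of mutation therefore matters most. Replacing the phosphorylated aspartate can make r small by lowering expression of both subunits, as D560N does in Drs2p–Cdc50p. The dephosphorylation mutant E342Q abolishes specific activity while leaving r near one. The procedure follows.

1. Build the equivalent actuator-domain glutamate-to-glutamine mutant as your preferred control. It should still form phosphoenzyme, so retain the aspartate mutant for experiments that must exclude this.

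2. Grow small parallel cultures and blot equal total membrane protein for both subunits. Purification cannot recover protein that is already missing.

3. Estimate r from pilot eluates representing equal culture volumes, using a wild-type dilution series. Equalising the ATPase loaded would erase the difference you need to measure.

4. Grow the wild-type volume divided by r, or change mutants if that is impractical.

5. Subtract the rate without activating lipid from the rate with it, which cancels lipid-insensitive contaminants. Compare backgrounds per volume of equivalently prepared eluate, since concentrating a scarce mutant to match Y could raise B to roughly B/r.

6. Require normal amounts of both subunits, similar background and no lipid stimulation. Confirm inactivity through failure to rescue a deletion strain.

The algebra cannot predict r. The evidence for a large shortfall is qualitative and limited to one complex in yeast, so measure it for each pump and host.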